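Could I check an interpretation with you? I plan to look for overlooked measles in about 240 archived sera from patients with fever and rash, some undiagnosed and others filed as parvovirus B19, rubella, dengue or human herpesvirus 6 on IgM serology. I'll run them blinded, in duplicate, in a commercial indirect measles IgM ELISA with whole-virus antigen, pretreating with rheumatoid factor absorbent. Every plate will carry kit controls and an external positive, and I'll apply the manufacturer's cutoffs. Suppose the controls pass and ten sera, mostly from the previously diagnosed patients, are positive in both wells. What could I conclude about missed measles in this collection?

Ten positives among 240 sera is about 4%, so a specificity of roughly 96% would explain them all without a single measles case. That is entirely plausible in this collection. Parvovirus B19, rubella, HHV-6 and dengue infections can generate cross-reactive or polyclonal IgM, and whole-virus antigen offers both viral and host-cell material for it to bind. Rheumatoid factor absorbent removes interference involving IgG, but leaves this IgM in place. Duplicate wells reproduce the same binding, and the controls only show that the plate worked.

The concentration of positives among previously diagnosed patients fits that explanation, particularly if it exceeds their share of the collection. Missed measles would be expected more often among the undiagnosed. Some original diagnoses could themselves be false IgM results in people with measles, but that is less likely unless measles was circulating when the samples were taken. Vaccination in the preceding two months or so could also explain individual positives, especially in toddlers.

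The supportable conclusion is that ten sera are reactive for measles IgM, and most or all are probably not measles cases. They cannot be reported as a 4% missed-diagnosis rate. Each needs review of vaccination, travel and outbreak links, and retesting in an IgM capture assay, which helps but can also react falsely. Convincing confirmation would come from measles RNA in stored material, or IgG seroconversion or a fourfold rise in paired sera, with vaccination excluded. Low IgG avidity would be supportive, while negative PCR on archived serum would not exclude infection.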